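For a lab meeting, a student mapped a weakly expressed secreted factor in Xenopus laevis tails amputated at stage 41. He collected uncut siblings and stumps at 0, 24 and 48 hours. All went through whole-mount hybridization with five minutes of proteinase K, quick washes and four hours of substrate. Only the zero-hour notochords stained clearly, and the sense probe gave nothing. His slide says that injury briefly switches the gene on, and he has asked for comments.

A gene whose expression never changed could produce this slide. The intact notochord largely excludes reagents, amputation opens it, and wound epithelium closes it again within a day. Treating all the vials alike leaves that difference in place. Staining in tails fixed at the moment of cutting is itself a clue, since they had almost no time to make new RNA.

The essential change is to build the protocol around the 24- and 48-hour stumps.

1. Pilot the enzyme concentration and temperature on healed tails, beginning with 10 µg/mL proteinase K at room temperature. Pick conditions that expose the notochord signal without destroying the wound epithelium or blastema.
2. Lengthen digestion of the healed stumps to 15 minutes.
3. Allow 10 minutes for every wash in PBS with 0.2% Tween.
4. Keep them in BM Purple with levamisole for around 24 hours, stopping earlier if matched sense controls darken.
5. Retain zero-hour stumps as the positive control. Run some the old way and some the long way, even though the latter may saturate.
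6. Fix uncut tadpoles first and remove their tail tips afterwards. Antisense-specific color in these opened notochords must come from RNA that preceded injury. His sense probe could not address this, because it reports background and trapping but says nothing about penetration.
7. Verify any remaining rise or fall with a reporter line or by applying probe to sections. Slicing the already stained specimens will not do, as the barrier was present during staining. Quantitative RT-PCR can check the overall trend, although stumps include other tissues.

The timings derive from qualitative experience with very few genes, and it is unknown which of the three longer treatments matters most. Abundant transcripts may need less development, and surface tissues may need no extension. Even if the later notochords now stain, he should not treat their darkness relative to fresh cuts as a measure of RNA abundance.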